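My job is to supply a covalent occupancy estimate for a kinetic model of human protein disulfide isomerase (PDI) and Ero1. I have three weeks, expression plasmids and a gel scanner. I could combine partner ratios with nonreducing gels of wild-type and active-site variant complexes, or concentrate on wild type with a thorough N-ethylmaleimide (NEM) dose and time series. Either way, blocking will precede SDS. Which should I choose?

What bothers me is that the species I'm counting can still come apart after I think I've fixed it. Any conversion that continues will shrink the bound pool and swell the free one. I remember that apolipoprotein F detaches from low-density lipoprotein over months in frozen plasma, while a brief freeze-thaw test looks reassuring.

An NEM series could reassure me just as falsely. PDI's resolving cysteine is thought to be buried where NEM misses it, and to split the neighbouring disulfide during unfolding. Changing dose or time doesn't lift the reading. I would hand the modellers a beautifully reproducible occupancy that might be sixfold too small.

I'll take the first route. After affinity purification and size exclusion, I'll get the molar ratio from a reducing gel. My variant will be PDI Cys400 to alanine. Both complexes will get 20 mM NEM for ten minutes, then five minutes at 95°C in nonreducing SDS buffer, and their linked bands must line up. The modellers will receive the wild-type value as a lower bound, plus the ratio and the mutant value, with a note that the mutation may overstate occupancy by stabilising a fleeting bond.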